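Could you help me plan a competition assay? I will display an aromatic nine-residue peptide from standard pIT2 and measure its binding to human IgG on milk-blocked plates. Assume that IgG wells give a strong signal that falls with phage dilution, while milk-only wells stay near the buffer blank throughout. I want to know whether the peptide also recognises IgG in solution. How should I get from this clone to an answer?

Use the clone as it stands. The 27-residue His/myc linker in pIT2 can make a selective hydrophobic peptide stick to milk-blocked wells, an effect known for one IgG-binding peptide. When that happens, you move the peptide onto three alanines before judging it. Your milk-only wells stay near the blank while your IgG wells respond strongly, so recloning has nothing to fix.

1. Prepare and titre one batch of phage, large enough for the whole experiment. Prepare non-displaying phage alongside it.
2. Coat wells with human IgG, leave a matching set uncoated, and block both with milk.
3. Run a phage dilution series and choose a dose that gives a clear signal well below the plateau. A saturating dose can hide competition.
4. Mix that dose with serial dilutions of soluble human IgG and incubate for about an hour. Include phage without competitor and a matching series with an unrelated protein.
5. Transfer the mixtures to IgG wells in triplicate, keeping the incubation brief and equal for all. Put milk-only wells, non-displaying phage and buffer blanks on every plate as routine controls.
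6. Wash, add enzyme-conjugated anti-phage antibody, wash again and develop all wells for the same time.
7. Subtract the milk-only reading. Divide each corrected signal by the corrected signal without competitor, and plot that fraction against competitor concentration.

A signal that falls with soluble IgG but holds steady with the unrelated protein supports recognition in solution. The midpoint depends on coating density, phage dose and display level, so report it as an apparent IC50 under your conditions.

Keep the standard linker and start with the phage titration.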